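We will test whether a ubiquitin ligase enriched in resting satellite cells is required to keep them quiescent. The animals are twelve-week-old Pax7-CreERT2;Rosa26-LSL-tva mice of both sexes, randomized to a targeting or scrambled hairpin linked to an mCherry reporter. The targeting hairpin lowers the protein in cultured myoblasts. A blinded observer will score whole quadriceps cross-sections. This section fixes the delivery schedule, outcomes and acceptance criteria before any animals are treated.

Deliver concentrated RCASBP(A) by tail vein on three consecutive days, beginning three days after tamoxifen, and leave the quadriceps untouched. Repeated dosing can transduce enough TVA-bearing cells for analysis even though the vector infects dividing cells more readily. A preparatory injury would itself trigger the activation being measured.

Run a pilot first, since the evidence is limited and experience elsewhere is mixed. Use the percentage of all Pax7+ cells expressing mCherry to choose the dose and number of sections. Assess background in injected mice lacking TVA. Supply EdU throughout dosing, because cells resting at harvest may have been cycling when infected.

Confirm the absence of fiber labeling in a 72-hour cohort. Harvest the main cohort three weeks after the final dose, fix without delay, and image the reporter with laminin and either Pax7 or MyoD.

Report two outcomes per mouse: the MyoD+ proportion of mCherry+ single cells, and mCherry+ fibers divided by mCherry+ single cells. Require labeled control cells to be above 95% Pax7+ and below 5% MyoD+, and investigate possible damage otherwise. Interpret increases in both outcomes as loss of quiescence in the transduced cells only.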